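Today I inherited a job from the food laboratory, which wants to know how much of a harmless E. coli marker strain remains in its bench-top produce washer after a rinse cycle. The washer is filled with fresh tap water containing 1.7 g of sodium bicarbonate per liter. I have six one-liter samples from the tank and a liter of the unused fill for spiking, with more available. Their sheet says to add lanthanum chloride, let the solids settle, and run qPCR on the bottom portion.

The key step is to add lanthanum chloride to 0.2 mM, and I can do that directly, as the sheet says. Lanthanum alone can fail in fresh tap water, probably because there is too little alkalinity, and the remedy is to add 20 mM bicarbonate beforehand. This washer already contains 1.7 g per liter. Dividing by 84 g per mole gives about 20 mM, so there is no shortage to correct. Fine pH adjustment is unnecessary too.

My bench plan is therefore the ordinary one.

1. I will add 2 mL of 100 mM LaCl₃ to each liter.
2. I will mix for 20 minutes and leave the bottles undisturbed for 60 minutes.
3. I will draw off the upper 900 mL without lifting the sediment, and keep an aliquot.
4. I will homogenize the remaining floc phase and record its volume before taking a portion.
5. I will extract DNA from both phases and measure the marker by qPCR.

As with any new water, I will run replicate spiked controls, using the unused fill with about 10⁶ to 10⁷ CFU per liter. With C for target concentration and V for volume, the calculation is:

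Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

Anything above 60% will satisfy me, whereas a value near 10% would only reflect the volume I kept. If either phase is negative, the efficiency is undetermined and I will repeat with a larger spike. Should capture turn out poor, these volumes are small enough for membrane filtration.

The food laboratory wants cell numbers, so I will also compare the spiked controls with a directly extracted spike to obtain overall recovery, including extraction losses. I will divide the amount measured in each tank sample by that recovery fraction, and treat very low readings cautiously.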